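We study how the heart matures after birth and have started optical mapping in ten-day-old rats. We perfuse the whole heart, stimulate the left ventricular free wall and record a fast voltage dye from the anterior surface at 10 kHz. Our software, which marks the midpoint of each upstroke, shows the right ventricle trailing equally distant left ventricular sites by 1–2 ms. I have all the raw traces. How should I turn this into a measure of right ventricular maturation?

The usual route is to convert midpoint times into velocities, but that assumes each trace reflects one wavefront. In mice paced this way, the thin right wall often yields a quick upstroke with a slow ending, probably contributed by the septum. The ending lifts the midpoint and makes activation look about 2 ms late. Your pups also have thin walls, so the whole lag could be optical. The mouse evidence is sparse and may not transfer, so check directly.

Start by classifying barely filtered upstrokes and seeing whether fast-then-slow shapes cover the late region. Retime the entire field at the Savitzky–Golay derivative maximum, with the smallest window that gives a steady peak on the first phase. Map midpoint minus derivative time, and redo the velocities. In mice, about half the error remains after retiming.

If the upstrokes are uniform, your original times stand. If they have two phases, give both timings and compare them with the steepest downstroke of local unipolar electrograms before inferring immaturity. Repeat this at each age, since wall growth could alter the bias.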